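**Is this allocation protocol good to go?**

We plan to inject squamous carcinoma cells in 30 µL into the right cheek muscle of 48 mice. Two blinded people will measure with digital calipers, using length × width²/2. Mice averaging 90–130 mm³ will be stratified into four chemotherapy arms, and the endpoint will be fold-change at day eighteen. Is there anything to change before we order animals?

**Best answer**

Yes, change the baseline. It records a bulk quantity and treats it all as one substance. If something else contributes, you overestimate, and replicates simply repeat the overestimate. Biodegradation tests run into this when they count all carbon lost from solution as eaten by microbes, although some has probably just stuck to the sludge.

Your uninvited contributor is the cheek surrounding the tumor. You could enroll tumor-free mice, build arms that only look balanced, and compress every fold-change.

In this model, roughly 100 mm³ by calipers often means almost no tumor, even with two blinded measurers. I would do the following:

- Scan before allocation, using cone-beam CT at 0.2 mm voxels without contrast.
- Register each head automatically to its mirror image, subtract the healthy side, and check the overlays.
- Choose a new entry size above the imaging floor, and randomize within blocks of imaged volume.
- Scan again on day eighteen for the ratio.

If CT is out of reach, randomize everyone on a fixed day and replace fold-change with later absolute volume, although that fallback hasn't been tested.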